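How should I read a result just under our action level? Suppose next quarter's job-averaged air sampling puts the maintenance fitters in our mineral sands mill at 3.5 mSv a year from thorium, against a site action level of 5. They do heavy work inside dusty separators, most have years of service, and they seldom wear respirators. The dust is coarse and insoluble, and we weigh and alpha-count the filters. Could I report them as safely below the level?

Cross-check the most exposed fitters by bioassay before reporting that. In this kind of work, bioassay can imply intakes several times those assigned from job averages, and your margin is much smaller. Sampling shortcomings may be responsible, or the lung model may underestimate deposition. Which estimate is right isn't established, so don't simply multiply your figure.

1. Correct the filters. Percentage alpha loss is 30.3L − 4.90L² + 0.283L³, where L is dust loading in mg/cm². At 1 mg/cm² you lose about a quarter, so divide by 0.74.

2. Rebuild intakes using arithmetic means and 1.7 m³/h. Geometric means understate cumulative intake. Review the group if its geometric standard deviation reaches 2.5, and sample the dustiest fitters repeatedly. If the sampler doesn't suit coarse dust, an inhalable-convention sampler is the first thing to try.

3. Predict urinary thorium from the corrected records, and ask the laboratory whether it could detect that above background. If so, obtain two or three 24-hour urines from about five fitters and from unexposed controls for ICP-MS. Exhaled thoron is another option, but it can miss lung burdens below about 10 Bq.

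4. Subtract background and divide by the ICRP excretion predicted for 1 Bq/day over each fitter's exposure period. This gives intake in Bq/day. Begin with Type S absorption, a 10 µm activity median aerodynamic diameter, nose breathing and 1.7 m³/h.

5. Repeat with 5 and 15 µm, mouth breathing and other dissolution rates, calculating dose each time. Finer dust or mouth breathing can nearly reconcile the intakes while leaving the dose above your original figure. Slower dissolution especially raises urine-based dose.

If both methods roughly agree below 5 mSv, report that and recheck occasionally. If bioassay is lower, examine respirator use and solubility before reducing anything. If it is consistently higher, withhold the reassurance, tighten dust controls and investigate samplers and particle size.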